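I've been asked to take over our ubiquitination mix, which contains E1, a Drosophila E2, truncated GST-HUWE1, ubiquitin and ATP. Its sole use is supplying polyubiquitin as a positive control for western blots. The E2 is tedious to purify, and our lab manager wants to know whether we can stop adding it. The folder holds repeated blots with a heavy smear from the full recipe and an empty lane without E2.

Do I need anything beyond these blots? I would if I were claiming that this E2 hands ubiquitin to HUWE1. Leaving a protein out removes its presence as well as its catalysis, so that claim would take an inactive cysteine mutant and a thioester gel.

But we only want blot control material, and the proposed change is literally to leave the protein out. The existing lane tests exactly that. However the E2 helps, we get no product without it. I'll tell the manager it stays in the recipe and schedule another purification.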